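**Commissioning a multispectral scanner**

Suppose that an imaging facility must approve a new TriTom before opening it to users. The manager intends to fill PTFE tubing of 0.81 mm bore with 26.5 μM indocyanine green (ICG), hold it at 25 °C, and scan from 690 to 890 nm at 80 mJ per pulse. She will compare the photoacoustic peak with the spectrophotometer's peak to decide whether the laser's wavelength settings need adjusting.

The detail that matters is the pairing of ICG with narrow PTFE. This sample images as a ring, and its spectrum lies about 20 nm to the red of the cuvette spectrum, with the two bands closer in height. A correctly tuned laser would therefore fail the manager's test.

She should add identical tubes of copper sulfate, nickel sulfate and water to the scan. Each absorber is matched to a peak optical density of 1 per centimeter, and its cuvette spectrum, A(λ), is recorded. She then inspects the cross-sections, where the sulfates appear as more uniform discs, and takes each tube's background-subtracted mean, S(λ). The normalized spectrum is

P(λ) = S(λ) × A_copper(λ) / S_copper(λ).

Copper now agrees with its cuvette by construction, which leaves nickel as the independent test. A scanner-wide error would affect nickel as well as the dye. If nickel follows its cuvette curve while ICG departs from its own, she should leave the wavelength settings alone and drop the ICG curve from the acceptance criteria.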